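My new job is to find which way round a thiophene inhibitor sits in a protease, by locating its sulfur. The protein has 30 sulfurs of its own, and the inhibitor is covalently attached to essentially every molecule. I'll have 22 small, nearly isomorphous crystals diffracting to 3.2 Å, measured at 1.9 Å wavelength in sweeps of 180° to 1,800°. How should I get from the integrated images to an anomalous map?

Low occupancy would normally trouble me, but complete covalent labelling disposes of that. What matters more is that the answer lies in a sliver of difference between big measurements that must first be put on a common scale. Any consistent error in that adjustment can pass through averaging and compete with the sliver. Here Friedel mates differ by about 1%, and my one atom supplies only part of that. Scaling residuals could probably flatten its peak, leaving me to declare the orientation undeterminable.

So I mustn't choose the merging program by habit. For weak sulfur SAD, phenix.scale_and_merge can recover sites that AIMLESS loses, although whether its local scaling or its anomalous weighting deserves the credit is unknown. The evidence is thin and concerns phasing, so I'll verify the benefit for my map.

I'll index all 22 sets consistently and supply them unmerged, with Friedel mates separate. My shortest sweep is a tenth of my longest, so I'll lower minimum_datafile_fraction from 0.30 to 0.05 to stop short sweeps being dropped. No crystal goes out just for having an anomalous correlation near zero. I'll also make an AIMLESS merge, and choose between the two by peak heights at the protein's own sulfurs before I look at the inhibitor.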